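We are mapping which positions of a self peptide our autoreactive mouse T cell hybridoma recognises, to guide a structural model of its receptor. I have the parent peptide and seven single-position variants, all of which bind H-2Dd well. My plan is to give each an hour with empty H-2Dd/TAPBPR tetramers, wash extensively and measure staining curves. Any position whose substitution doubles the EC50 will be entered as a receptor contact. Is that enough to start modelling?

A staining EC50 depends on how completely the tetramer is loaded, and H-2Dd held by TAPBPR loads slowly even with excellent binders. After an hour, chaperone remains attached through any amount of washing and can raise the EC50 roughly 2.5-fold. That estimate comes from just one peptide. If your variants load unevenly, the differences could pass for contacts.

1. Incubate each peptide with tetramer overnight at 4 °C, at ten times the molar amount of MHC monomer.
2. Block for an hour at room temperature with biotin in tenfold molar excess.
3. Wash individually on 100 kDa spin filters with about 1,000 volumes of PBS.
4. Examine all eight by SDS-PAGE against a sample given no peptide. Require complete loss of TAPBPR at 45–50 kDa. Otherwise, prolong loading, recheck binding and rewash.
5. Collect full curves, including refolded and irrelevant-peptide controls.

Calculate shifts against the parent peptide loaded in the same way, because even overnight-exchanged H-2Dd can trail refolded tetramer two- to threefold. Take those shifts into your model as candidate contacts.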